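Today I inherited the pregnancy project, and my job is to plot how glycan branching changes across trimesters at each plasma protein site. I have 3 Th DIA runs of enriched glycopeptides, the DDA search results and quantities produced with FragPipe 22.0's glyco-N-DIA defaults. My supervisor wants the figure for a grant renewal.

Branching fractions depend on which glycans were counted. These defaults export only UniMod-listed glycans, potentially losing nearly half the identifications, however many runs or compositions I add. I will divide exported by identified peptide-glycan pairs for each composition, then search the DIA directly in Byonic using MS1-derived precursors. That should go deepest, with DIA-Umpire reaching about a quarter as far and MSFragger's DDA mode scarcely working. Evidence is thin, so I will check Y ions on additional branched forms. If the library lacks them, my figure must say it describes a subset.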